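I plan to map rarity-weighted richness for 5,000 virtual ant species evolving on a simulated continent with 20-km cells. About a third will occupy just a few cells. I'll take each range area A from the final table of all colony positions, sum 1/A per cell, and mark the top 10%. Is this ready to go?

So many tiny ranges invite the question of whether your score rewards anything besides rarity. A second influence can reorder a ranking, as when mobile cells cross a crowded membrane poorly, probably because they stick together. On real ant maps that influence is sparse collecting. A species recorded once gets too small a range and a huge weight, turning its collecting site into a hotspot.

But that requires a gap between recorded and true ranges, and your table lists every colony. A species mapped in three cells really lives in three cells, so even an isolated peak belongs to your simulated world. Run it with plain 1/A and mark the top 10% as planned.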